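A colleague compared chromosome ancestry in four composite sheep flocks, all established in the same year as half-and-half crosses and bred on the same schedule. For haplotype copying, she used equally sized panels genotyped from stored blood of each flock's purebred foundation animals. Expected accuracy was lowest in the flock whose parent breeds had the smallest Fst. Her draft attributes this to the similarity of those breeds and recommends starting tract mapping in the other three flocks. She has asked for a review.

The interpretation is sound. The thing to establish before accepting such an argument is where the donor haplotypes came from. When ancestors are unavailable and other populations stand in for them, each panel may be similarly related to both sources. Source Fst then exaggerates what the model can distinguish, and poor accuracy may reflect the choice of donors.

Her panels came from the foundation animals, so that explanation does not apply. The shared breeding schedule, starting proportions and panel sizes also remove the other main reasons for flocks to differ. Under these conditions, closely related breeds offer fewer distinguishing haplotypes, and less certain assignments are just what one would expect.

She should keep the comparison as written, tabulating parental Fst beside mean expected accuracy and its spread among animals. The table should say that accuracy is estimated under the model, since true accuracy may be lower. There is no reason to search for replacement donors or rerank the flocks. Mapping can begin in the three she selected.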